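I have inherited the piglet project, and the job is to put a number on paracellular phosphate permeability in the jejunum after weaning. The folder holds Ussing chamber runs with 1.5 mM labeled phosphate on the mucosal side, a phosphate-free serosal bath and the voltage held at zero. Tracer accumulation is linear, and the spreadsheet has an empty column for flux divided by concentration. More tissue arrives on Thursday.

Above all, I need to run the gradient backward. Carriers at their ceiling may still outpace diffusion at 1.5 mM, and they can produce a straight time course under a clamp. For now, that column can only be called apparent total permeability.

On Thursday I will pair adjacent pieces. One repeats the absorptive measurement, Jab. The other gets both the phosphate and the tracer serosally, with none mucosally, giving Jba. Diffusion alone would make them equal. If Jab is higher, I will take Jab − Jba as active flux and Jba/C as P. Should the active part dominate, the spreadsheet's answer would be over twice too high.

Next I will examine each route separately, starting near 0.1 mM for carriers and 70 mM for diffusion, in pH 6 Ringer to limit calcium phosphate precipitation. Those choices rest on sparse mouse evidence, so I must tune them for pigs using Jab = Vmax·C/(Km + C) + P·C. Provided 1.5 mM is well above Km, my directional difference approximates Vmax. The routes break even near Vmax/P, and I need about nine times that to push the active share under 10%. There I will check for a narrow confidence interval on Jab/Jba around one.

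For an independent estimate, I will record dilution potentials, perfusing low-NaCl and then high-phosphate solution on one side and repeating on the other. After subtracting liquid junction potentials, I can get permeability ratios from the Goldman–Hodgkin–Katz equation and absolute values from tissue resistance. Mouse tissue can serve as my active transport control, since its ileum should outdo its jejunum at 0.1 mM.

My report must note that secretion or edge damage would inflate Jba, and that naming NaPi-IIb takes an inhibitor or knockout. Also, 70 mM exceeds normal luminal levels and can create osmotic and electrical gradients, so it cannot reveal the passive share in a living piglet.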